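A liquid-nitrogen mill is meant to turn dried root into fine powder by striking it with a magnetically driven rod. Yet its top rate can leave coarser powder than a middling one, possibly because the field reverses before each stroke is complete. Grinding for longer does not make up the difference.

Biochemists face something similar when they burst bacteria with ultrasound to obtain an extract that makes proteins. Enough energy gives an active extract, but twice that gives a poorer one, possibly by releasing interfering debris. A convenient fluorescent test protein can even rank extracts differently from the protein actually wanted.

Both procedures have a best setting short of the maximum, and finding it means measuring the desired product. Now consider a malaria laboratory.

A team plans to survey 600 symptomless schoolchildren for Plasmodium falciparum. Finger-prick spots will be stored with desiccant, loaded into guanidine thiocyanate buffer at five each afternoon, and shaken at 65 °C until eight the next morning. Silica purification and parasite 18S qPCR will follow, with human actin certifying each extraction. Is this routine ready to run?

Fifteen hours of heating is this team's top mill rate, and actin is its convenient test protein. The analogy only tells us where to look. What happens here is a particular fact, with no known mechanism: overnight lysis can push scarce parasite DNA below detection while human DNA recovery rises. Lightly infected children would be counted as uninfected, and the survey would understate prevalence.

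The timetable needs changing first. Leave the spots dry until morning, lyse for one hour, then bind, wash and elute without a pause. Run a blank and a low-density positive spot with every batch. Test any later change against the one-hour method on at least three low-density spots, in duplicate reactions, and let the parasite signal decide, because actin can conceal the loss.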